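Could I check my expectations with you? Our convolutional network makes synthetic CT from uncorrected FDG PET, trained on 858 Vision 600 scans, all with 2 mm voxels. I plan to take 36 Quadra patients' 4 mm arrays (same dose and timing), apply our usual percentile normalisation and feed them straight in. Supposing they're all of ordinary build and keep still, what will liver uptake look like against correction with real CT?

Let's list what differs between training and use. The scanner changes, and the network could depend on its noise and resolution. But the Quadra and Vision 600 share detector technology, and dose and timing match, so we'd expect a modest effect, mainly from cleaner images.

The grid matters much more. Our filters work in voxels, so a 20 cm liver that spanned 100 voxels in training now spans 50. The network sees a half-size person with an eighth of the volume. Percentile normalisation only rescales intensity, and training entirely at 2 mm gives us no reason to expect scale invariance. We may retain a plausible body outline, but get misplaced lung boundaries, bone and soft tissue.

Would that cancel in the comparison? Both reconstructions share emission data, but only ours uses the faulty map. Each centimetre of soft tissue missed along a line of response costs roughly 10%.

So we should expect biased, patient-dependent liver uptake, probably worst at the dome, even in still patients of ordinary build. It will read low where tissue becomes lung or air and high where the reverse happens, with the net error needing measurement. Let's resample to 2 mm before normalisation and inference, then map the synthetic CT back for reconstruction. Agreement within several percent then becomes plausible.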